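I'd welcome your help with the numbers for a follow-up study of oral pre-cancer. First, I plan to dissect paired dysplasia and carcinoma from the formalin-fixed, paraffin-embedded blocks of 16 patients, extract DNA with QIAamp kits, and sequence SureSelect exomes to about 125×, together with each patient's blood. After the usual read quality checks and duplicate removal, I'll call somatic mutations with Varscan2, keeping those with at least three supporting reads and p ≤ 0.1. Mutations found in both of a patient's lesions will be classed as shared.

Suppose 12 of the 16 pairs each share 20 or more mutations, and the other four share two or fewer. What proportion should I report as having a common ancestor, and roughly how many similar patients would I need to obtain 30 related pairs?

Two lesions descended from one clone both inherit the mutations that clone had already acquired, most of them passengers at essentially arbitrary positions. Independent lesions may occasionally hit the same hotspot, for example in TP53, but they will almost never match at many sites. Sequencing the blood lets you remove the inherited variants that they would share anyway.

Formalin does introduce false changes, mainly C to T, and three reads at p ≤ 0.1 is a permissive threshold that will let some through. To create a falsely related pair, though, those errors would have to strike the same bases in two separate extracts. As a rough illustration, even 1,000 false calls per lesion, scattered over some 20 million susceptible bases, would give about 0.05 chance matches per pair. Error-prone sites could add a few, but your four pairs with two or fewer matches went through the same process and indicate that this background is low. It would not account for 20 or more.

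I would report 12 of 16 pairs, or 75%, as having a common ancestor, with an exact 95% confidence interval of about 48% to 93%. The other four show no convincing evidence of shared ancestry in their exomes.

At that rate, you would need 30 divided by 0.75, or about 40 patients with usable pairs, to expect 30 related pairs. Because 40 gives only a little better than even odds of reaching the target, I would plan for about 45, which raises the chance to roughly 90% if the true proportion is 75%. If your existing 12 pairs count towards the 30, you need 18 more, which means about 24 additional patients on average, or about 28 for a similar margin.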